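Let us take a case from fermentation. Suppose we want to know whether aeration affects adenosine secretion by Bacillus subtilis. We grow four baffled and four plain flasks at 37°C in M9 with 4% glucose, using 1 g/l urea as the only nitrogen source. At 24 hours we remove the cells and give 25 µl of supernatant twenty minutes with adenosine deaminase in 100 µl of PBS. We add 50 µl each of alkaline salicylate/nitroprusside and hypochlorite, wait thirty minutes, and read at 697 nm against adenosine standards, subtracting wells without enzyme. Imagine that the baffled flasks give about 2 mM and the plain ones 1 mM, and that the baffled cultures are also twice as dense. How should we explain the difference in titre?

My first thought is that this assay measures ammonia, so I need to consider the nitrogen source. Urea at 1 g/l is about 17 mM, but intact urea gives little indophenol colour, and adenosine deaminase does not hydrolyse it. The cells' urease may leave some ammonium in the medium, but that appears in both wells and is subtracted. It would mislead me if it saturated the colour reaction, particularly in the slower cultures. Since cells growing on urea generally assimilate ammonia as they release it, I doubt that it creates a twofold difference, and the raw no-enzyme readings will show whether the wells are within range. The nitrogen budget also works, as 2 mM adenosine needs 10 mM of the roughly 33 mM supplied.

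Then I consider what titre means. It reflects how many cells were producing, how fast and for how long. Twice the adenosine from twice the density gives the same amount per unit of biomass. Different growth curves could conceal a difference in rate, but this endpoint gives me no evidence of one.

I would therefore accept the titres and explain the difference by growth. Baffles improve oxygen transfer, which most likely supported twice the biomass and hence twice the adenosine. I would report 2 versus 1 mM alongside the unchanged titre per unit of density, without claiming that aeration makes each cell secrete more. Testing that claim would take a time course of adenosine against biomass integrated over time.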